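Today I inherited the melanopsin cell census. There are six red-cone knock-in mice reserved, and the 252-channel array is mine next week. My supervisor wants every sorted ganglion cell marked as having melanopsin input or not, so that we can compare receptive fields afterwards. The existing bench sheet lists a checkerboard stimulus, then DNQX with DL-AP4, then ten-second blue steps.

My worry is the negative column. With synapses silenced, a weak melanopsin current probably never reaches spike threshold, so I could misfile about two thirds of my candidates.

I need a second classifier ahead of the drugs. After dark adaptation, I'll alternate two spectra that look identical to both cone opsins but differ for melanopsin, each bright enough to saturate rods. Each gets ten 10 s presentations, with 80 s dark gaps. A unit qualifies if the melanopsin-rich light raises firing in the final 5 s or the following 10 s (t-test, p < 0.0025), with no comparable rise in the first 0.5 s, which rods and cones dominate.

Then I'll run the blockade as written and mark anything passing either test as putative. Demanding both would leave almost nothing, since the drug-resistant cells, probably M1, mostly fail the spectral test.

Labs disagree about how well this works, so I'll request melanopsin knockouts to measure my own false positives. A yield near the anatomical 5% won't validate individual labels.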